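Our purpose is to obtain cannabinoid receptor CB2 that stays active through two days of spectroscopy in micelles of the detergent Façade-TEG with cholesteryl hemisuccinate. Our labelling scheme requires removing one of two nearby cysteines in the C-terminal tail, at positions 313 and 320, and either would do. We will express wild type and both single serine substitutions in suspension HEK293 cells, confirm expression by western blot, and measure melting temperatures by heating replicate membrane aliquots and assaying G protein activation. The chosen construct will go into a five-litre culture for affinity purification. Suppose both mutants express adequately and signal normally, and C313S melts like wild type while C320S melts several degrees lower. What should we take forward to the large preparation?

On these results C313S is the natural favourite, since either substitution serves the labelling and only C320S carries a visible penalty. Adequate expression and normal signalling make gross misfolding unlikely for both. Differences in expression should not explain the melting gap either, because each curve follows the loss of that sample's own starting activity, and replicates should resolve several degrees.

What concerns me is how far the ranking carries over. We will have measured survival during brief heating in a bilayer, whereas we need survival for two days in micelles. Cysteines in this region, just after the short helix that lies along the membrane surface, are common palmitoylation sites in such receptors. Removing one may cost a lipid anchor or a contact with the bilayer. If that explains the C320S penalty, it could shrink once the bilayer is gone. Conversely, the membrane could be supporting a local weakness in C313S that appears only after extraction. Cholesteryl hemisuccinate helps, but does not restore the packing of a bilayer.

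Time is a separate risk. A melting midpoint tells us where inactivation becomes fast over minutes, and does not fix its rate at the spectroscopy temperature. To retain 80% activity after 48 hours, we need a half-life of about six days, assuming simple exponential decay. Even matching wild type in membranes does not establish that. Since we will already be expressing all three constructs, measuring it directly costs a few days, far less than repeating a five-litre preparation.

We should treat C313S as provisional and first purify both mutants and wild type at small scale into the intended Façade-TEG and cholesteryl hemisuccinate mixture, comparing G protein activation before and after 48 hours at the spectroscopy temperature. The mutant retaining more activity goes to five litres, with C313S winning a tie. I think it is more likely than not to hold up, but the membrane result alone is too indirect to stake the culture on.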